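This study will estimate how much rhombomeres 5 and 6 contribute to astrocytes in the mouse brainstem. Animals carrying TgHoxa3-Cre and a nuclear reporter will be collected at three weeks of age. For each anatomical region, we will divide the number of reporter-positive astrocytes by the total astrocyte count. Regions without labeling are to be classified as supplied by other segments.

The classification rests on negatives from TgHoxa3-Cre, which recombines only part of r6 at E11.5. We therefore anticipate undercounting astrocytes and will test for it before expanding the colony. This line and MafB-Cre, which covers all of r6, will be crossed separately to our reporter. Coverage will be mapped against Hoxb4 at the r6/r7 boundary in embryos, and labeled fractions compared per animal. Additional MafB-Cre labeling will count toward r6 after r7 recombination and late Cre expression are excluded. We will assign a region to other segments only if it remains unlabeled under verified full coverage.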